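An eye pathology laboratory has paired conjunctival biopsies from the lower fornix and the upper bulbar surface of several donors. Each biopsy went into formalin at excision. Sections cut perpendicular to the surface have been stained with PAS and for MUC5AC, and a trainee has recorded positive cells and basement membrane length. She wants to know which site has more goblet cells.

The right calculation follows from how a stained cell comes to be on the slide. A goblet cell makes mucin and packs it into granules, and the stain reveals whatever those granules held at fixation.

That signal can mislead when cells have spent a week or two growing on plastic and are then assumed to be productive, because stores can outlast MUC5AC transcription. These biopsies, however, were fixed at excision. They had no time in culture, so their filled goblet cells are the ones that were present in the eye. Ordinary counting answers the question.

At a given section thickness, the expected count N grows in proportion to the length L of epithelium examined. Writing N = D × L gives the density D = N/L, in cells per millimetre of basement membrane.

The trainee should therefore sum the counts for each biopsy and divide by the summed length, using one counting rule and sections spaced to avoid scoring a cell twice. Because each donor supplies both sites, she should compare the densities as pairs, with donors as the replicates.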